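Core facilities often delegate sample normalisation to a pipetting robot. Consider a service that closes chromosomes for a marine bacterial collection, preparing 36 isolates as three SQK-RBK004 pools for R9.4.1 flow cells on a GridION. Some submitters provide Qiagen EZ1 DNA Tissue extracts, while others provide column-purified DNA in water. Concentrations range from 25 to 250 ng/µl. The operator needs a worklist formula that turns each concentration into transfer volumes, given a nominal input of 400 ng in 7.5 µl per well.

The worklist must record the elution liquid as well as the concentration. A robot that equalises mass delivers the most buffer to the most dilute samples, and EZ1 buffer reportedly suppresses rapid library preparation beyond 2 µl per well. Sodium azide has been proposed as the reason.

For a concentration C in ng/µl, program the sample volume as V = min(400/C, L), where L is 2 µl for EZ1 eluate and 7.5 µl for water. The water transfer is 7.5 − V, and the delivered mass is V × C. An EZ1 sample at 110 ng/µl thus contributes 220 ng. The software should pass such wells without cleanup, as approximately 125 ng can support chromosome closure.

Wells far below that mass should be flagged. An EZ1 sample at 25 ng/µl, for instance, delivers only 50 ng. Transfer its DNA into about 20 µl of water using 1× AMPure beads, remeasure it and enter it again with L set to 7.5.

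Because the 2 µl value is provisional, validate the program with separately barcoded eluate volumes and a bead-treated reference. Other buffers and kit chemistries need their own validation.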